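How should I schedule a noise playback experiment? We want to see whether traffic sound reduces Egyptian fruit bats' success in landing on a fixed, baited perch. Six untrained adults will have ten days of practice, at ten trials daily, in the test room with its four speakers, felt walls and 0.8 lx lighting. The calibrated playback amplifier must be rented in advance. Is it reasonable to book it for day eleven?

Best answer. Your date depends on untrained animals mastering the task with only the faint cues that the test will provide. Practice under those conditions can be surprisingly unproductive. An animal that already knows where to go needs little guidance, while one that is still finding out may need a good deal.

In your room it is vision that is restricted, and these bats probably use it to learn a layout, since it carries farther than their clicks. By day eleven, few or none may be landing reliably. With such a low baseline, noise would have little success left to reduce, and you could pay for the rental only to conclude wrongly that traffic sound is harmless.

Dim light can keep naive Egyptian fruit bats from learning a perch location that they could use perfectly well once it was familiar. Schedule two stages instead. First train at about 28 lx, with perch and speakers in their final places, until each bat achieves 80% on two consecutive days. Then switch to 0.8 lx and require the same again, accepting landings made after circling.

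Recovery can be quick after extensive lit practice, but there is little evidence on timing, and earlier transfer may be slower. Leave room for more lit sessions if a bat stalls, a sensible though untested fallback. Confirm the rental once the bats have passed at 0.8 lx.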